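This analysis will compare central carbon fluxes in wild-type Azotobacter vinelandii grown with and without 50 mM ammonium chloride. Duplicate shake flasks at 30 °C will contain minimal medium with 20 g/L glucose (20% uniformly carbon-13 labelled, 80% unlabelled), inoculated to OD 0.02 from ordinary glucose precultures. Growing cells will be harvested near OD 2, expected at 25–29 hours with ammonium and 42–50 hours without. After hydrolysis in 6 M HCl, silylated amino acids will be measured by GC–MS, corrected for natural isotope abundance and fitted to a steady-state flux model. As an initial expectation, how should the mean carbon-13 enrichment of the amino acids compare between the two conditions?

Mean enrichment should be essentially the same in both conditions, at about 20% carbon-13 after correction for natural abundance. Glucose supplies the carbon in both, and neither ammonium nor nitrogen gas adds any. Different pathways rearrange labelled and unlabelled carbon, but draw on the same 20:80 mixture.

Unlabelled protein from the inoculum is too scarce to change this. Growth from OD 0.02 to 2 is a hundredfold increase, or between six and seven doublings, so the original cells make up roughly 1% of the harvest. That would lower enrichment only from 20% to about 19.8%, with a negligible effect on the flux comparison. The dilution depends on the increase in biomass, so it is the same in both conditions even though the nitrogen-fixing cultures take longer to get there.

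Values near 20% in both sets of flasks will therefore be read as confirmation that labelling worked. Flux differences will be sought in the mass isotopomer distributions of individual fragments, which record how glucose carbon skeletons were split and rejoined.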